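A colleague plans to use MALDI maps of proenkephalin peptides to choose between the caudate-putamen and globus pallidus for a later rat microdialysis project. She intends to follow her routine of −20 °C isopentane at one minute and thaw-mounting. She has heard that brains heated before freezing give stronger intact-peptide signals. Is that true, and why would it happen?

Yes. Her routine leaves many intact peptides at a half to a sixth of their heated signal, with stronger fragments. The best reading is that peptidases cleave them after death, although easier extraction or ionization may supply some of heating's advantage. Cold only suspends enzymes, whereas 95 °C permanently denatures most.

This could misdirect her probes, since freezing alone makes some proenkephalin peptides invisible in the caudate-putamen while they remain visible in the globus pallidus. She should stabilize the fresh brains at 95 °C, freeze them, and choose her site from those maps.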